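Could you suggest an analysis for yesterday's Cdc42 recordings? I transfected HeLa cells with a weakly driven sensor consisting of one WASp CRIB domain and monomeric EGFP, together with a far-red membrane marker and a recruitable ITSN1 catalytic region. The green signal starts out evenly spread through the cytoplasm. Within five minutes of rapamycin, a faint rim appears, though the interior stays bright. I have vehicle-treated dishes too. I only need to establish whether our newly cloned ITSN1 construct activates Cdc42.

Your sensor has a single CRIB on a monomeric tag, and its rim appears only after treatment. A WASp sensor's membrane signal becomes suspect when two CRIBs are joined directly, since that arrangement can settle on the membrane in resting cells. Yours has no such repeat, so analyze the recordings in the ordinary way.

1. Select modestly expressing cells without regard to how well they respond, and mark a patch of cytosol in each.

2. Remove background and evaluate 100 × (1 − after/before), using the pretreatment and five-minute intensities. A single domain typically gives something near 15%, so a bright interior is expected.

3. Locate the cell boundary in the far-red channel. Make sure its shape holds steady while the green membrane-to-cytosol ratio climbs.

4. Process the vehicle dishes identically to account for bleaching and drift, and repeat on independent transfections.

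If depletion exceeds the vehicle value and the membrane gains signal, you have good support that your ITSN1 construct activates Cdc42. Your existing sensor is adequate for that question.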